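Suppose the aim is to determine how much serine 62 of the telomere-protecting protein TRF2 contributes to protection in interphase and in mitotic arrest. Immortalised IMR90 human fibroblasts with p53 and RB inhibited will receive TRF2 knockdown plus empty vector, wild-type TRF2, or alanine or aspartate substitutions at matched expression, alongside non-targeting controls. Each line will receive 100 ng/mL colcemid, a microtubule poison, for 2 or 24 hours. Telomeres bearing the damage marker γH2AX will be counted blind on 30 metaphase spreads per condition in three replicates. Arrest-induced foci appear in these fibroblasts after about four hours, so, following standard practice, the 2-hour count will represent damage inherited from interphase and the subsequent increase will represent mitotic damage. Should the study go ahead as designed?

Matched expression and the wild-type rescue make it unlikely that TRF2 dosage or off-target knockdown would masquerade as a serine 62 effect. I also wonder whether damaged cells would fail to reach mitosis and vanish from the spreads, but inhibiting p53 and RB largely removes that filter. Thirty blinded spreads in each of three replicates should be adequate for substantial differences.

The timing needs more thought. A cell collected after two hours of colcemid may have spent anything up to about two hours arrested. Its foci represent interphase damage only if none formed during that period. The four-hour delay supports this in fibroblasts with normal TRF2, but TRF2 is itself part of what holds off deprotection during arrest. Depleting it, or changing a residue that governs its mitotic function, could shorten the delay. The baseline is therefore least secure in exactly the lines being tested.

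Suppose a substitution leaves interphase protection intact but lets telomeres open within an hour of arrest. Its two-hour count would be raised and scored as an interphase defect. Subtracting that inflated count from the 24-hour value would then shrink the apparent mitotic effect, especially if the later count plateaus. A purely mitotic defect could be read as mainly an interphase one. The non-targeting and wild-type controls would not expose this, since they should keep their normal delay, and two time points cannot distinguish inherited foci from rapidly formed ones.

I would amend the study before starting. I cannot be sure that onset will accelerate, but the risk is credible and could reverse the central conclusion. In every line, I would measure interphase damage directly by counting telomeric γH2AX foci in untreated interphase nuclei, including G2 cells. I would also collect spreads after only 20 to 30 minutes of colcemid as the baseline for the mitotic increase, treating the two-hour count as inherited damage only where the two early counts agree.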